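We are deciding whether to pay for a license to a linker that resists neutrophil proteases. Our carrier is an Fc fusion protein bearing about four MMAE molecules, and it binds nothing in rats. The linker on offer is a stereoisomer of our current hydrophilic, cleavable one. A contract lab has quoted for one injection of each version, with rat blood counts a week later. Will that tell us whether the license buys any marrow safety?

Ask for a new quote covering four weekly doses, and base the decision on days 22 to 29. First-week suppression appears to follow hydrophobicity, which your isomers probably share. The benefit of resisting proteases seems to emerge as injury accumulates, so the quoted work could make a useful linker look worthless.

First verify comparable loading, plasma binding and carrier exposure. Then have five or six rats per arm receive vehicle or either conjugate intravenously on days 1, 8, 15 and 22. Full antibodies with your loading are given at 10 mg/kg, so adjust for your protein's mass and confirm tolerability. Request neutrophil and reticulocyte counts before the second and fourth injections and on day 29, followed by sternum and femur histology. If the price is too high, omit interim necropsies but keep every dose.

The license looks worthwhile if the arms begin alike and the resistant version later preserves counts and cellularity better. Support for this schedule is slim and comes from antibodies, so measure exposure throughout before trusting a negative result with your fusion protein.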